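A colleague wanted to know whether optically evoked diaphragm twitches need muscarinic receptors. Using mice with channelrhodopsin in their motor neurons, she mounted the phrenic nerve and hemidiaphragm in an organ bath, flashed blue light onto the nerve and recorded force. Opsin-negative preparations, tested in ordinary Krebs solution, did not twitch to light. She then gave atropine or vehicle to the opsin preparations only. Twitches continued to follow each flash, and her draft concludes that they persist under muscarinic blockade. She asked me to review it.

Her conclusion is sound. I did pause over the fact that only the opsin preparations received the drug, because that design can mislead in behaving animals. A drug, particularly one that lowers activity, can make an animal move in response to visible light that it previously ignored. The movement then passes for a surviving optogenetic effect. In that setting, opsin animals must exceed opsin-free animals given the same drug and light.

Her measurements, however, come from an organ bath. The tissue has no eyes, brain or state of arousal, and atropine gives an ordinary motor nerve no means of firing to a flash. The opsin-negative preparations already address whether her illumination excites the tissue directly. There is no reason to use more mice to repeat that check in atropine.

She should finish the analysis as planned, calculating the change in twitch force for each preparation and comparing atropine with time-matched vehicle to allow for rundown. A confidence interval on that difference will show how large a partial reduction remains compatible with her recordings.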